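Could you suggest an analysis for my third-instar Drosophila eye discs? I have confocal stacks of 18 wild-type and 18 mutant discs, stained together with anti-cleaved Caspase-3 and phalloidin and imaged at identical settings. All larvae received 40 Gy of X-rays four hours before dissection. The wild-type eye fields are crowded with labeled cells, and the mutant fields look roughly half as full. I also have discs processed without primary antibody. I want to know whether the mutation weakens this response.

Measure the Caspase-3-positive fraction of the same anatomical region in every disc, using one threshold for both genotypes. Your existing stacks are suitable.

The choice of antibody becomes a concern when a nearly blank, untreated disc is taken as evidence that normal apoptosis is rare. Caspase-3 staining can miss that baseline death even when it detects induced death well. Anti-cleaved Dcp-1 may reveal more, although labs have had mixed results and you would need to check it in your own untreated controls. Here, both groups were irradiated and both are plainly labeled. You are comparing strongly induced death, which this antibody is useful for.

1. Code the filenames so that you are blind to genotype. Exclude torn or folded discs by a rule set in advance.
2. Make maximum projections covering a comparable depth of the epithelium.
3. Use phalloidin to find the morphogenetic furrow and outline the eye field, leaving out the antenna. If progenitors are your interest, use only the part anterior to the furrow in every disc.
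4. Judge background from the discs without primary antibody. Pick a threshold that captures labeled cells in a few coded images, then apply it unchanged.
5. For each disc, divide the positive pixels inside the outline by all pixels inside it. This allows for differences in field size.
6. Decode the files, plot the individual values and estimate the difference between genotypes with a confidence interval. Average any two discs that came from one larva.
7. Repeat with independently irradiated batches to confirm that the difference holds.

Report the outcome as the fraction of area labeled by anti-cleaved Caspase-3 four hours after 40 Gy. A consistently lower fraction in the mutant supports a weaker apoptotic response at that time point, and you do not need to change markers to say so.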